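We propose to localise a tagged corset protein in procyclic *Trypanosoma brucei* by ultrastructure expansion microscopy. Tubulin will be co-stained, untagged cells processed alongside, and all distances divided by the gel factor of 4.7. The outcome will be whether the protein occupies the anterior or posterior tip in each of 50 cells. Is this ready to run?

**Review.** Nonspecific staining is the natural objection, and the untagged cells cover it. The single divisor also caught my eye, because a factor taken from one material misstates the size of anything that behaves differently. Corset microtubules lie about 300 nm apart, apparently sixfold expanded, even when gel and axonemes indicate about 4.7, probably owing to composition. A spacing analysis would need a broad search first.

That effect may well occur here, but it can only change your answer if the answer depends on distance. Unequal swelling cannot move a label from one tip of a cell to the other. Go ahead as written, orient each cell by its flagellum, and report the numbers with anterior and posterior labelling.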